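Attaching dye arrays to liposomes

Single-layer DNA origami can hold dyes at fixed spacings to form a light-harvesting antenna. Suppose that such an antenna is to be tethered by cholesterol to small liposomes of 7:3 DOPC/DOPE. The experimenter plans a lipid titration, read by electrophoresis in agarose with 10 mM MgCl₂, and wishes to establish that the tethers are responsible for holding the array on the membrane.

Test a cholesterol-free antenna first, with and without the highest liposome concentration, both in the customary buffer and in a Mg²⁺-free system. Magnesium at this level can cause nonspecific adsorption of origami to such liposomes, so retardation does not by itself demonstrate tethering. Support for the effect is qualitative and is not consistent across laboratories, which makes a local test necessary. Leave the customary buffer unchanged, as extra NaCl might obscure the result.

For the Mg²⁺-free system, transfer folded antennas into 50 mM HEPES, 500 mM NaCl, pH 7.6, with a 100 kDa centrifugal filter, and make the liposomes in the same solution. Use 1.5% agarose and magnesium-free 0.5× TAE, running at 65 V for 1.5 hours in an ice-water bath. Verify the structure by atomic force microscopy and, because mica mounting can restore divalent ions, by a single sharp band in a lane without lipid.

A control that is unshifted in the customary buffer permits its continued use. One that shifts in both systems calls for another explanation. If it shifts only with magnesium, titrate the verified antennas in the Mg²⁺-free system.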